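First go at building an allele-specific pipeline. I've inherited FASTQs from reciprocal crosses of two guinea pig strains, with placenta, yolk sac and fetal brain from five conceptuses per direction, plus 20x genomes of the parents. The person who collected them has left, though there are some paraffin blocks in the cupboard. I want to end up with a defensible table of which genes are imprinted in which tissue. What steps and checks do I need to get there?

I'd count reads from each parental allele and call a gene imprinted only when the same parent's allele dominates in both cross directions. Your main threats are sample mix-ups, mapping bias and maternal tissue in the placenta.

- Call parental variants jointly with GATK. Guinea pig strains may not be fully inbred, so use sites where each conceptus's actual parents are opposite homozygotes, with at least 10 reads each, excluding repeats and abnormal depth.
- Check RNA quality, strandedness and identity. Confirm tissue by markers, parentage by SNPs, and cross direction by mitochondrial variants or the X in males. Establish how many litters you have.
- Align with STAR and WASP filtering, and count each fragment once per gene. The median autosomal reference fraction should be close to 50%. Analyse the X separately.
- Estimate maternal contamination per sample from maternal reads at known paternally expressed genes and, where the dam is heterozygous, alleles the fetus didn't inherit. Check each maternal candidate too, because a global correction misses genes highly expressed in decidua or blood. Even genes that are low in bulk decidua may come from the thin band of maternal cells clinging to invasive trophoblast.
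- Fit a beta-binomial model per tissue, with parent and strain effects. I'd require 20 informative fragments in at least three conceptuses per direction, 5% FDR, at least 70:30 in both directions, and agreement between SNPs. List weaker significant biases separately.
- Check that expected genes such as IGF2, H19 and PEG10 appear where informative, and shuffle cross labels to gauge false positives. Suspect residual contamination if novel placental hits are overwhelmingly maternal.

In the table, give counts, maternal fractions and confidence intervals, and classify each gene in each tissue as maternal, paternal, biallelic, unresolved or untestable. Lacking SNPs or coverage must never read as biallelic.

Have H&E sections cut from those blocks early, as they may reveal the stage and how much decidua and subplacenta were left on. Later, in situ hybridisation can show whether candidates are expressed in maternal cells at the interface. Trophoblast signal doesn't clear a gene, because both sides may express it. Confirm novel calls by amplicon sequencing, ideally in new litters, and list novel placenta-only maternal hits as unresolved until the bias is shown in cultured trophoblast or cells of verified fetal genotype.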